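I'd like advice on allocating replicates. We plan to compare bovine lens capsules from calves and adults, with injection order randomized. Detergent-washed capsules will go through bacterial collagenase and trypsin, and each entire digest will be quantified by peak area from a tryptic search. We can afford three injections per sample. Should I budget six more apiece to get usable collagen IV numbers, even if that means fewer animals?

Instrument drift is what most people would raise, but randomizing the order keeps it from systematically favoring either age.

I'd look instead at the expectation behind those injections, that a target attacked during preparation must end up faint. Something abundant can lose most of itself and remain easy to detect, provided that one readable part endures. Tissue embedded in paraffin can still show a strongly expressed fluorescent protein without antibodies, probably because the fraction that survives is ample.

Your search will miss the helical pieces made by collagenase, but collagen IV also carries resistant NC1 domains, which probably provide intense peptides. You may be underestimating its signal and trading away animals for repeat injections that you don't need.

In human retinal vascular basement membranes, whole digests made this way keep collagen IV among the leading components, at about 13–21% of matrix peak area. That figure isn't established for lens capsule, so pilot one capsule of each age. Check that both dissolve completely, and inject 2 µg three times. Collagen IV should be prominent if the behavior carries over, and α1:α2 near 2:1 offers a rough check. If it is strong and repeatable, stay with triplicates and keep all your animals.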